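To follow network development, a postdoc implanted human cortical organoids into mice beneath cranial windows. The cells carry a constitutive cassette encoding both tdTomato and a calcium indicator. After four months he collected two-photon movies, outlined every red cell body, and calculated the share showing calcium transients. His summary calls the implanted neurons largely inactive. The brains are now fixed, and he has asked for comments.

Most people would first adjust the event detection threshold, but that cannot recover a neuron that was never outlined. Transgenes can be silenced during neuronal differentiation, even at a safe harbor. If the more mature cells lose this cassette, the movies favor immature ones. Support for that bias is only qualitative, so he needs to measure it here.

He should stain sections for human nuclear antigen, NeuN and DCX, and choose human neurons without viewing tdTomato. He can then calculate, for each mouse, the fraction f bright enough to outline. This requires native fluorescence calibrated against the live images, since an antibody would reveal cells the movies missed. He should also compare visibility in mature and immature cells.

If v is the active share of visible neurons, the overall share lies between f × v and f × v + 1 − f, before sampling error. Narrowing that range requires recording unlabeled cells, for example by patching with later confirmation of human origin. Meanwhile, his summary should refer to reporter-positive cells.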